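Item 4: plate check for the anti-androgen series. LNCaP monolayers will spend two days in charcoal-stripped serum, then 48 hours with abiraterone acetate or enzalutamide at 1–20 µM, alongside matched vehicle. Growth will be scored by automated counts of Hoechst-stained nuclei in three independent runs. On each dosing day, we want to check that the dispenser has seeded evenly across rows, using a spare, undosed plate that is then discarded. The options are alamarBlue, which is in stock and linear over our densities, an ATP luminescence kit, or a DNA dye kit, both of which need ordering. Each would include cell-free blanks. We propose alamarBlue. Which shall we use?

The cells that matter for this check pass through the dispenser, settle in a spare plate, meet a reagent and go in the bin. Along the way, I need only a signal that tells me whether one row received more of them than another.

LNCaP cells attach loosely, particularly in stripped serum, so the first place I could lose them is in a wash or aspiration. But alamarBlue can be added straight to the medium, and any cells that have lifted stay in the well and contribute. Clumping or settling in the dispenser reservoir would produce real differences between rows, which is what the check is meant to reveal.

Next, the resazurin enters the cells and is reduced to fluorescent resorufin. The medium can reduce a little on its own, which the cell-free blanks account for. With too many cells or too long an incubation, the substrate can run low and resorufin can be reduced further to a nonfluorescent product, flattening real differences. The stated linearity over these densities answers that concern.

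The signal also depends on metabolism per cell. That would worry me in a drug comparison, because anti-androgens could alter reducing activity without a matching change in cell number, and compounds at micromolar concentrations can interfere with a readout. Here, however, neither abiraterone acetate nor enzalutamide ever reaches the plate. Steroid withdrawal may change metabolism too, but every row shares that history, and the comparison is within one plate on one day.

Finally, I ask whether the dye or its signal could find its way into the growth result. The plate is discarded, so no exposed cells go on to be dosed or imaged, and growth comes from Hoechst counts on separate plates. An ATP kit would offer sensitivity that this check does not need, while a DNA dye would remove a dependence on metabolism that does no harm here. Either would mean waiting for an order to answer the same question.

We should use the alamarBlue in stock, as proposed.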